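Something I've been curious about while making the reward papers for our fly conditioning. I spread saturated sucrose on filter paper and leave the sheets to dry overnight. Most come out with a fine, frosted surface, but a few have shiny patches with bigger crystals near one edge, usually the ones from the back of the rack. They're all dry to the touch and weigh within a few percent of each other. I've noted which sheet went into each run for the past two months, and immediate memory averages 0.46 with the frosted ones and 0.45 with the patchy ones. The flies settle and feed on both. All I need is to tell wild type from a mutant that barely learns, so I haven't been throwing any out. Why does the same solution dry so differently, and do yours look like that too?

It's almost certainly drying speed, and your papers are fine. Where water evaporates quickly, many crystals start at once and give a fine frost. At the back of the rack, where the air is probably stiller and damper, fewer start and each grows larger. A slight tilt pools solution along one edge, and some syrup may set as a shiny glaze.

I don't have papers of my own, but that variation is normal for dried sucrose. With similar weights, good feeding and scores of 0.46 and 0.45 over two months, nothing here will obscure a mutant that barely learns. Keep using them all. If you'd like them to match, lay them level and leave more space at the back.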